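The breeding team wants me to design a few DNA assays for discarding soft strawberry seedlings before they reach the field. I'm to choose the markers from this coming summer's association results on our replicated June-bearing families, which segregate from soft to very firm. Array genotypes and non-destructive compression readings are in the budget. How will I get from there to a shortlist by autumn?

My shortlist depends on the phenotype that goes into the scan, so I have to act before picking starts. With compression alone I could have nothing to design from. In this sort of material, trained assessors' skin and flesh scores yield associated markers where a compression tester yields none, despite the methods being positively correlated.

I'll ask for the berries to be scored straight after compression, on harvest day, by people trained to the same nine-point scales. Skin strength and flesh firmness need their own columns, since an overall texture rating misses the associations too. I'll test date, assessor and block by likelihood ratio in mixed models and take forward replication-weighted adjusted means.

The advantage isn't established for every population or tester, and scores don't guarantee hits. So I'll compare heritabilities, dividing genotypic variance by itself plus residual variance over replicate number, and correlate genomic predictions with held-out means in 100 random 80:20 splits.

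Unless compression keeps up on both, I'll draw my assay candidates from the skin and flesh scans.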